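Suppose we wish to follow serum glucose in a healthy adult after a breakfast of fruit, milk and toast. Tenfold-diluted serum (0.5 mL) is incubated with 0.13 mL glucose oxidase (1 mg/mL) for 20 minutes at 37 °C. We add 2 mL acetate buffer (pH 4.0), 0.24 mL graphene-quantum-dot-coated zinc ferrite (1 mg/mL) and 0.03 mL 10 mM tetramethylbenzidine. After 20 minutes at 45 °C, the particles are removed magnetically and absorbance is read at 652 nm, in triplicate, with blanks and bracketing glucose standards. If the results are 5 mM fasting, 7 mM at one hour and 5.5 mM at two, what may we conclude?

Glucose oxidase generates peroxide, which the particles use to turn tetramethylbenzidine blue. Fruit and milk also supply fructose and galactose, so could these add colour? The gut and liver clear most of both, leaving serum levels far below that of glucose, and the enzyme barely acts on either. Nor can these sugars replace peroxide as the particles' oxidant. They cannot explain a 2 mM rise, and the bracketing standards let us read the colour as glucose.

We may conclude that serum glucose rose from a normal fasting 5 mM to 7 mM at one hour and returned nearly to baseline by two, as expected after breakfast in a healthy adult.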